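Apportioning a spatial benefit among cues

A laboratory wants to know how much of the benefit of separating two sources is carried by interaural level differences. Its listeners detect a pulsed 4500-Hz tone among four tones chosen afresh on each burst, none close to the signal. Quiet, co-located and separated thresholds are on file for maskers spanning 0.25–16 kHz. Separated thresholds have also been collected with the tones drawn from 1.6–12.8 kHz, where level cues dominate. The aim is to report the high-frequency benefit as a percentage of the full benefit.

Most people would first borrow the broadband co-located threshold, correct it for density, and subtract the new separated threshold. The correction is 10 log10(old width/new width), using octaves outside the protected band. With a one-octave protected band, that is 10 log10(5/2), or 4 dB.

The missing baseline may actually lie about 20 dB above the broadband one. A repeating signal often stands out among a few widely scattered tones, but largely stops doing so when they are confined to the surrounding three octaves. The borrowed baseline could therefore understate release by around 15 dB, or even make separation look harmful. The baseline has to be measured.

1. Subtract each listener's quiet threshold from the masked thresholds on file. Those near zero have the most room to worsen.
2. Measure a threshold with the masker tones within a third of an octave of 4500 Hz, preserving count, level and timing. Take it as the first estimate of the missing baseline, and start staircases above it.
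3. Collect co-located and separated thresholds for both ranges, interleaved in the same people. Include a condition matched in tones per octave to distinguish bandwidth from density.
4. Calculate co-located minus separated threshold for each listener within each range.
5. Inspect every small release. If the co-located threshold was already near quiet, there was little masking to remove. If it was far above quiet, separation really did little, which can happen with high-frequency maskers.

Report both releases beside their baselines. If the baselines differ substantially, drop the percentage, because it mixes the usefulness of the cue with the amount of masking available to release.

The 20 dB allowance is thinly supported and may partly reflect practice or listener differences. The interleaved measurements will show how large the shift is in your own group.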